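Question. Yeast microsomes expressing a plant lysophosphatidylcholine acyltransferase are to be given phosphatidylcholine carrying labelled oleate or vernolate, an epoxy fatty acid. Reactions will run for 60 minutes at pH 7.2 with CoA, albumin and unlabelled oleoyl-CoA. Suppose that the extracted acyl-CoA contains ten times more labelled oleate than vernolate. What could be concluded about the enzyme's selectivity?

Model answer. The design compares two products after both have spent time in a crude, active preparation. Reactions continue beyond the one intended, so the amount found reflects destruction as well as formation. Similarly, a polymerase left in a DNA sample goes on working during primer digestion, converting primers into unwanted duplexes.

Here the bystanders are thioesterases, which cleave acyl-CoA. If they destroy more of the vernolate ester, the enzyme will falsely appear to reject vernolate. We can conclude only that less of that ester remains.

There is a precedent in another oxygenated fatty acid. Without albumin, yeast microsomes cleave ricinoleoyl-CoA roughly five times faster than oleoyl-CoA. Albumin preserves only oleoyl-CoA, so nearly all transferred ricinoleate appears as free acid despite an unlabelled trap. Whether vernolate behaves likewise must be tested by incubating each CoA ester with empty-vector microsomes at the working albumin concentration.

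To establish selectivity, count both the acyl-CoA, including that on precipitated albumin, and the free acids in the chloroform phase. Sum them for each group, subtract empty-vector counts, and divide by specific radioactivity. Credit the free acid to transfer only if excess dithionitrobenzoic acid, which captures CoA, suppresses it, since phospholipases need no CoA.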